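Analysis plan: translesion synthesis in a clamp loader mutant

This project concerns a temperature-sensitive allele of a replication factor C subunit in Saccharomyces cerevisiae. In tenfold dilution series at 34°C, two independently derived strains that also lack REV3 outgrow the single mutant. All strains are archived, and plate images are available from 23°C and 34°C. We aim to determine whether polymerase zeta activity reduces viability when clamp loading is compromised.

The primary analysis will establish whether the double mutants still lack the clamp loader subunit. Confirming growth in further rebuilds would not settle this. A replication defect can raise the mutation rate while rewarding any cell that recovers the unstable protein, so separate lineages can reach the same misleading phenotype. The frequency of such events has not been established.

1. Wild type, the single mutant and both archived doubles will be grown at 23°C and moved to 34°C. We will sample when a pilot time course shows depletion in the single mutant, then immunoblot for the subunit and normalize to Pgk1.

2. Each double will be compared individually with the single mutant before any growth data are interpreted. Where the subunit has returned, the reported finding will be improved growth with restored protein, and we will draw no conclusion about translesion synthesis from that isolate.

3. REV7 will be deleted as a second test of the pathway. POL32 is unsuitable because it also belongs to polymerase delta. A lack of rescue by rev7Δ will weigh against the hypothesis.

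4. Both combinations will be recovered from newly dissected tetrads and scored with minimal passaging. Unusual survivors will be treated as potentially suppressed and blotted. A degron version of the subunit will provide an independent test if the results are ambiguous.

5. To assign a cause, we will backcross the original doubles, reintroduce REV3 and sequence the conditional allele. Extra protein alone will not be called suppression by a new mutation, as it could be a consequence of rev3Δ.

We will support the hypothesis only when the subunit remains depleted, rev7Δ reproduces the effect, rescue cosegregates with rev3Δ, and REV3 restores heat sensitivity. All four are required because some suppressors leave abundance untouched. Should the subunit turn out to be inactivated without being degraded, the decision will rest on the three genetic criteria.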